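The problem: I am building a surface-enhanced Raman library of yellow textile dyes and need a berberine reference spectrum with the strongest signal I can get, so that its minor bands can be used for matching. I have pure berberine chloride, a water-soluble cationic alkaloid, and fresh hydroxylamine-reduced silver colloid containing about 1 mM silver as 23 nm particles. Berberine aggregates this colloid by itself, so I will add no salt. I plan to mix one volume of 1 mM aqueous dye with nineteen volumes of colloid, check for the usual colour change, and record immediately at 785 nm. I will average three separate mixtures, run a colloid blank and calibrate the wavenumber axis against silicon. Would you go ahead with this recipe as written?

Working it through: Let's see what could make this look successful while giving you a poor reference. Colloid bands could masquerade as minor dye bands, but your blank helps with those. Fluorescence should be slight at 785 nm, well away from berberine's absorption, and silicon takes care of the axis. Leaving out salt also seems reasonable, since a cationic dye can neutralise these negatively charged particles.

But that means the dye concentration sets both the surface coverage and the aggregation, so let's see how much you are adding. A twentyfold dilution gives 50 µM. One millimole of silver occupies about 0.01 cubic centimetres, and dividing that into 23 nm spheres gives roughly 2.7 square metres of surface per litre, or 2.5 after mixing. If I allow about one square nanometre for a berberine molecule lying flat, a monolayer takes around 4 µM. Standing it on edge might double that. Your recipe therefore supplies something like six to twelve times what the surface can hold.

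Would the excess simply be harmless? Molecules beyond the first layer add little, because enhancement falls steeply with distance. Meanwhile, abrupt neutralisation can drive the particles into large clumps that settle, and heavy coverage could instead restabilise them or obstruct the narrow junctions that supply most of the signal. Crowding may also change molecular orientation and hence the relative intensities you want to match. I can't tell which would dominate, but more dye could well give less signal.

Would your checks notice? Useful small clusters and overgrown aggregates both change colour. Three identical mixtures could agree beautifully on a mediocre spectrum, and recording immediately only samples one moment of the process. Nothing in the plan distinguishes the strongest obtainable signal from a merely recognisable one.

So I would not fix the recipe at 50 µM. I am fairly confident that it overloads the surface, though less sure where the optimum lies. Keep your mixing ratio, compare final concentrations of 0.5, 1, 2, 5, 10 and 50 µM at the same short delay, and record your triplicate wherever the minor bands stand clearest above the noise.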